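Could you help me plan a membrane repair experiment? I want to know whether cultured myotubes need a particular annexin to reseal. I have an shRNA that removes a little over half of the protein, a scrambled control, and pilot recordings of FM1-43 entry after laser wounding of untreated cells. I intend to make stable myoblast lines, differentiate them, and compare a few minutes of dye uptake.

Make each cell's later fate your main endpoint, because partial knockdown can leave about half of short traces unclassifiable. Depleted myoblasts may not fuse, so transduce about eight hours into differentiation. Photograph and number myotubes on gridded glass, wound them, record dye entry, and photograph again an hour later. For each group, divide missing wounded cells by all wounded cells, whatever their traces showed. Results are mixed between laboratories, so check that unwounded neighbors stay attached, that remaining cells are viable, and that clearly unrepaired traces predict loss.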